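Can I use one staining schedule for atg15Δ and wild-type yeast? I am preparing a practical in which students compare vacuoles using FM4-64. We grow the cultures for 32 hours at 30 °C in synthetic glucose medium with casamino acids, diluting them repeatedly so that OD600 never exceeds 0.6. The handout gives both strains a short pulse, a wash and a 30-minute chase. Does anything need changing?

Your handout is fine. Separate schedules become a concern when cultures reach early stationary phase, where wild type takes roughly 3 hours to label and atg15Δ often takes longer. An undiluted flask could well be there after 32 hours, but your repeated dilutions keep the cells growing exponentially, and the long chase is not meant for such cultures. Give both strains the same 30 minutes, and have the students match the red rings to the vacuoles in transmitted light as they normally would.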